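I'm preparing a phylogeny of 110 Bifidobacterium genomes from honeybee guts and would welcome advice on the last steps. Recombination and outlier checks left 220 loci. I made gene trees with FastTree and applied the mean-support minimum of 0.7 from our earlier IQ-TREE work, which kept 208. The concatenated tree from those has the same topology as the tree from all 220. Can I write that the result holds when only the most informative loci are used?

Your filter removed just 12 loci, using an IQ-TREE threshold on FastTree output. FastTree gives much more generous SH-like supports than IQ-TREE's SH-aLRT, so that pass rate may say more about the program than about your genes. Your two concatenations also share about 95% of their loci, which makes their agreement unsurprising. Hold off on that sentence.

Rerun the 220 alignments with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, spreading them across your cores. For each, total the internal supports and divide by 100 times the number of internal branches, counting unsupported ones too. Then select at 0.7 again. Losing about half would be plausible, although the evidence for that figure is narrow and your own rerun will settle it.

Next, infer trees from the new selection and the full set in IQ-TREE, with model selection and several independent searches. If they agree after a substantial cut, you can say that the topology is stable under this filter, though that does not demonstrate greater accuracy. Give the program, model and proportion retained when you quote the threshold.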